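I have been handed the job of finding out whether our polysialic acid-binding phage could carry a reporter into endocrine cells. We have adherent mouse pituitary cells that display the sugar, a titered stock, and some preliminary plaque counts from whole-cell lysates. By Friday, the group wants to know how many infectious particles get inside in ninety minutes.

My first instinct is acid stripping, but that could hurt the cells and still leave bound phage making plaques. Protease would kill only some. I need the phage to let go, so I'll offer it excess soluble receptor: three five-minute changes of medium with 1 mg/mL polysialic acid at 37 °C, then five PBS rinses. I'll titer lysed cells and subtract identically handled, unlysed cells, whose count must be comparatively small. I can't assume this transfers to pituitary cells, so I'll check that wells loaded at 4 °C strip to background.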